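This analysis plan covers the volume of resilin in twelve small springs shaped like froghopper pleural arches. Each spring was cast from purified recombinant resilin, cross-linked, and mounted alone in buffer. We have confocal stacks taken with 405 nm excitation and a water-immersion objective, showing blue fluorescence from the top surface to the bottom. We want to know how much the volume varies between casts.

We will segment resilin directly from its blue autofluorescence. That signal misleads in real adult pleural arches, where chitinous cuticle also fluoresces blue and the resilin needs a stain to distinguish it. These casts contain only resilin and buffer, so there is no cuticle to miscount and no reason to stain. We will apply one threshold rule, set against the surrounding buffer, and multiply each voxel count by the voxel volume. We will report the mean and coefficient of variation, repeating the calculation at slightly higher and lower thresholds.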